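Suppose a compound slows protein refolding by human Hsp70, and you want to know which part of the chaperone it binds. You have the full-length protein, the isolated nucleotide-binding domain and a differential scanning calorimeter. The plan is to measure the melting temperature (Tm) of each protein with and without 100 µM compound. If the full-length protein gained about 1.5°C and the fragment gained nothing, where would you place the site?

It is tempting to place it in the missing region, but that pattern cannot establish a site. The detergent CHAPS, at 100 µM, also raises the Tm of full-length human Hsp70 by 1–2°C while leaving the nucleotide-binding domain unchanged. Nonspecific contact with the deleted region may be responsible, although a real, weak pocket could give the same picture. Results differ between labs, so measure the detergent's effect on your own preparations as part of the experiment.

Prepare both constructs at 7.5 µM in matched buffer with 1% DMSO. Melt each in triplicate under four conditions: vehicle, 100 µM compound, 100 µM CHAPS and a known ligand such as ADP. For each additive, calculate ΔTm = Tm(additive) − Tm(vehicle), using the vehicle value for that same construct.

The comparison that matters most is between compound and CHAPS. If both stabilize only the full-length protein by a similar amount, the site is unresolved. Keep the compound, since a detergent match does not cancel its activity in refolding. If CHAPS does nothing or moves Tm the other way, the deleted region remains a candidate.

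Either way, test independently whether binding saturates. For surface plasmon resonance, immobilize each construct and inject twofold dilutions from 200 µM, as solubility allows, with the known ligand as a positive control. A single site should give a plateau no higher than the immobilized protein response multiplied by the compound-to-protein molecular weight ratio. For 5,000 response units of a 70,000 Da protein and a 350 Da compound, that ceiling is 25 units. Isothermal titration calorimetry also serves, once dilution heats are subtracted.

Assign the site to the deleted region if binding saturates and depends on that region, or if a structure shows the compound there. If the response keeps climbing, weak and nonspecific binding both remain possible, so leave the site unassigned and postpone mutagenesis.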